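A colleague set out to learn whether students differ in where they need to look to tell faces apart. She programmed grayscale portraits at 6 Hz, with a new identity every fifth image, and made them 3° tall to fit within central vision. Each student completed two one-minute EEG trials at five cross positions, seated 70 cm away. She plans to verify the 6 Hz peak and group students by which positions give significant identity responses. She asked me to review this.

Small faces can drive a clear response at the presentation rate while evoking very little identity response. Her quality check would therefore pass even with inadequate portraits. At this height and duration, only around 15% of adults can be expected to show significance at all five crosses. Most will have a patchy pattern, which noise alone can produce. Nor can she assume that small portraits have eliminated real fixation effects.

The essential revision is to record again with portraits about 8.2 cm tall. This gives 6.7°, roughly where detection stops improving. For planning, raise the single-condition detection rate to the number of conditions: 0.85^5 conservatively predicts a little under half passing throughout, whereas 0.6^5 for her present size predicts under a tenth.

Her crosses should cover both eyes separately, the nose, the mouth and the spot just below the nasion. That last spot is a reasonable choice for a one-cross version, although its superiority is uncertain and about one student in seven would still be missed.

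She should let the group spectrum determine which identity harmonics to use, removing all multiples of 6 Hz. Within each student and condition, she should sum the spectral windows centered on them and pool occipitotemporal sites. The test is (center amplitude − noise mean)/noise SD > 1.64. Noise comes from roughly 20 flanking bins, without the two touching the center or the two most extreme.

Grouping students comes last, and any size at which most fail somewhere should be left out. A preference requires a baseline-corrected amplitude greater than the student's median plus 2.5 scaled median absolute deviations, using the scale factor 1.4826. It should also recur in a second recording. Nobody should be classed as poor at discrimination until other crosses have been tried again.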